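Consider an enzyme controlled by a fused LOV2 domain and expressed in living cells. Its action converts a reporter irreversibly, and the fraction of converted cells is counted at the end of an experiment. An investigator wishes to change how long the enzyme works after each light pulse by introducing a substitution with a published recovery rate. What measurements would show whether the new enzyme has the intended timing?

An irreversible reporter sums all activity up to the moment of counting, whether or not the light was on.

1. For a constant average conversion rate r over time t, the converted fraction is F = 1 − (1 − F₀)exp(−rt), where F₀ is the starting fraction. Hence r = −ln[(1 − F)/(1 − F₀)]/t.

2. Write r = b + VA, where b is the dark rate, V is the maximum light-driven rate, and A is the average fraction of enzyme switched on. One illuminated sample cannot separate these terms.

3. A mutation cannot be assumed to preserve b. In the LOV2–Cre fusion LiCre in yeast, fast and slow substitutions often raise it sharply, possibly by weakening the dark fold. Labs have obtained differing results, so measure several candidates and the parent yourself, with and without pulses, at equal growth time and temperature. Report dark conversion separately, and reject leaky or unresponsive candidates.

4. For those remaining, model the activated subunit fraction x as dx/dt = a(1 − x) − kx, where k is the deactivation rate and the activation rate a is zero in darkness. If n independently activated subunits are required, A is the cycle average of xⁿ.

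5. Raising k costs most when dark gaps are long, whereas lowering V reduces light-driven conversion proportionally under every schedule. Therefore compare mutant and parent at periods of 10 and 60 seconds, with 10–50% illumination. A faster mutant should approach the parent as illumination increases.

6. Fit k and V separately for each protein, fitting or calibrating a as well. For a recombinase, repeat with n from one to four and compare the mutant-to-parent ratios. Do not fix k at the published value. T418S accelerates LiCre's inferred deactivation roughly twofold at most, although a different assay puts isolated LOV2 recovery over tenfold faster.

Choose a mutant whose b is tolerable and whose k suits the experiment. Otherwise, retain the parent and alter the pulses.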